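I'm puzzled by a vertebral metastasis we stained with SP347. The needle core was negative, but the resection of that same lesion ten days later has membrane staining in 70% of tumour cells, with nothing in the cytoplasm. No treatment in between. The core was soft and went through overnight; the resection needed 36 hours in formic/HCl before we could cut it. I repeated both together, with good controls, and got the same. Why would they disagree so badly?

My best bet is false positive staining in the resection, caused by the formic/HCl. SP347 detects DLL3, which usually gives granular cytoplasmic staining, with or without membrane staining. A day or two in strong acid can weaken that signal and give negative cells false membrane staining, even after formalin fixation. Restaining can't undo this, and your controls won't reveal it unless they were decalcified too.

The quickest check is to stain any undecalcified tumour from the resection. Also run a matched negative reagent control on the decalcified block, and look for similar outlines on normal cells. Staining without the primary implicates the detection system, although a clean slide doesn't exclude off-target binding by SP347.

How often this happens in tissue is uncertain. To test the acid directly, split a fixed, known negative tumour, ideally of the same type, and give half the same 36 hours. Stain both on one slide. New membrane staining would be strong evidence of artefact.

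Heterogeneity or a poorly fixed core is less likely, but check that the core has at least 100 or so viable tumour cells and stains well for other markers.

Report the resection as "indeterminate, possible decalcification artefact", however many cells stain. Don't call it negative, since acid may also have erased true signal. Favour the core, if adequate. If treatment depends on it, test the primary or another undecalcified metastasis. Next time, set aside soft tumour before decalcifying, or use formic acid/sodium formate (pH 2.2) or EDTA, validated first on negative, low and higher expressing material.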